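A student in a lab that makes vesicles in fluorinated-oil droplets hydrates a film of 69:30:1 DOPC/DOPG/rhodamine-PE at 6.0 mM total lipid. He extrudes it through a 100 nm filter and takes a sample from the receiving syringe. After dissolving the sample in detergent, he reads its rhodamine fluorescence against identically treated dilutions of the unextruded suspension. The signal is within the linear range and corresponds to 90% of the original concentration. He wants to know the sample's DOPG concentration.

**1. When would the dye give a misleading estimate of DOPG?**

It would mislead after fusion in oil droplets and release, which retain rhodamine-PE and DOPC roughly a third as well as DOPG.

**2. Does that apply to this sample?**

No. It came from the extruder syringe and has undergone only hydration and extrusion, which leave lipid proportions essentially unchanged. His usual calibration holds.

**3. What should he report?**

Total lipid is 0.90 × 6.0 = 5.4 mM. At 30 mol%, DOPG is about 1.6 mM, with no retention correction needed.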